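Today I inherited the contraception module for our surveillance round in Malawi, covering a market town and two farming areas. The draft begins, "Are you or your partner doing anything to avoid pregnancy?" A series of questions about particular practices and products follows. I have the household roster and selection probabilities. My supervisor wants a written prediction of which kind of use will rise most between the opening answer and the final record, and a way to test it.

My instinct says withdrawal, because who forgets an implant? But a woman can remember her implant and still not offer it as an answer. Perhaps it went in too long ago to feel current, or she keeps it private at first. Those causes are unproven. What matters is that naming methods can reveal a good deal of modern use, even doubling implant and injectable reports in places.

So my first job is to remove any skip that ends the module after a "no" or after one method. Everyone must hear each remaining method described. I will add "in the past month" to all questions and keep separate fields for spontaneous and prompted replies.

I am fixing the definitions today, with only periodic abstinence and withdrawal classed as traditional. At each stage I need weighted proportions for modern alone (M), traditional alone (T), both (C) and neither.

What happens when a withdrawal user later acknowledges injections? She moves from T to C and adds to modern prevalence, so the modern gain must be ΔM + ΔC. The traditional gain is ΔT if I keep only her most effective method, and ΔT + ΔC if I keep everything.

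I will predict a larger modern gain, in percentage points, under the first rule. I will also report the second, where the two may be close, although relative growth will probably favor the rarer traditional methods.

My code must show nonuse shrinking by exactly ΔM + ΔC + ΔT. A four-by-four transition table will separate newly detected users from those reporting extra methods.

Other teams have had mixed results, and my wording and sites may behave differently. I will pilot in all three areas and look at each method. Since agreement with a prompt is not proof of use, large implant or injectable increases will trigger interviewer comparisons and questions about dates.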